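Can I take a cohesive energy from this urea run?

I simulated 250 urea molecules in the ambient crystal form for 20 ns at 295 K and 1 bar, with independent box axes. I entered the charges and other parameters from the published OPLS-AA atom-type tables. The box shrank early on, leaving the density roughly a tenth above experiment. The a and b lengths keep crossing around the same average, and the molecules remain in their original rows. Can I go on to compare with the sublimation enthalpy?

Such shrinkage arises because fixed-charge models commonly overpack urea, while thermal motion makes equivalent axes trade places. The worry would be LigParGen's separately calculated, much stronger charges, which appear to make urea amorphous while leaving its energy believable. Yours came from the atom-type tables, so that cause is absent, and your intact rows agree.

Go ahead. Discard the initial contraction, divide the mean potential energy by 250, and subtract the mean for one isolated molecule at 295 K. Compare the magnitude with the sublimation enthalpy, roughly 90–100 kJ/mol.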